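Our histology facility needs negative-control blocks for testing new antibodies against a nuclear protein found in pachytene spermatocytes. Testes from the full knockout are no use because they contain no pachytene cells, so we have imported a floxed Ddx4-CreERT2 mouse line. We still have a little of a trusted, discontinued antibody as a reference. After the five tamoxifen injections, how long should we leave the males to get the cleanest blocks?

Most people would leave them a month so that every trace of antigen goes. Here that could give you blocks in which the few pachytene cells are mostly positive, making a specific antibody look nonspecific. Your full knockout suggests that germ cells need this protein. It can vanish from nondividing spermatocytes within days, after which those cells may die while their replacements stall. The negative share then peaks early and drops as undeleted cells take over.

To catch that peak, embed testes on the last injection day and 2, 4, 6 and 8 days later, with tamoxifen-treated Cre-negative males alongside. The three earliest dates matter most.

For each block, use peanut agglutinin for staging and SYCP3 with H1t to count mid-to-late pachytene cells per tubule. Run TUNEL on a neighboring section to locate dying cells. Then use your reference antibody to score the negative share in pachytene and, separately, in zygotene. Stay with sections, since spreads lose absolute numbers and a faint blot may simply mean fewer cells.

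Multiply the pachytene count by its negative share to get the number of useful cells per tubule. Make your stock from the first date when negative cells predominate and the count is still about normal. Accept some positive neighbors, which provide a handy internal staining control. If later blocks have fewer pachytene cells, a greater share of them positive, while zygotene stays negative, you have probably passed the window.

Label each block with the stages that are actually negative. Pachytene lasts about a week, so its older cells may have lost the antigen only after entering it. Check every donor, because deletion varies between mice.

I would expect about day 2, but evidence for that timing is narrow. Keep sampling if your counts remain steady and staining is still fading.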